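Picture a slow band on a gel, the sign of a phosphorylated protein, in a lane that has received no kinase. Protein purified from E. coli can look like that, probably because the bacterium has already added phosphate. Omit that lane, and you credit your kinase with work that it never did.

Now take a fission yeast gene that favours its own transmission by poisoning spores without it. A laboratory strain can quietly evolve an antidote from a related gene, and your cross then says that the poison hardly works. One stock exaggerates an activity and the other hides one, but each was assumed to contribute nothing.

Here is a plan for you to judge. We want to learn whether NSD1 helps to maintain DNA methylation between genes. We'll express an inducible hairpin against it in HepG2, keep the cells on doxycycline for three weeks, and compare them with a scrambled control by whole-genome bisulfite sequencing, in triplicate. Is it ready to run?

Ask what we have assumed about the material before treatment. When a standard background goes uninspected, whatever it brings or lacks is attributed to our intervention. The cells are our host strain, the hairpin is our test, and methylation is our band or spore count. We can't wash off or delete this problem, though, because it is a deficiency. You couldn't deduce which gene, but HepG2 turns out to have roughly a hundred times less NSD1 mRNA than TBP, itself modestly expressed. We would probably see noise and off-target changes, and might declare NSD1 dispensable.

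So the plan waits until we've shown that our stock expresses the target. Do RT-qPCR beside a known positive line, include a control without reverse transcriptase, and read the raw Ct values. Blot for the protein too. If a band of the correct size disappears on induction, proceed. If NSD1 is undetectable, spend those six libraries on a line that has it.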